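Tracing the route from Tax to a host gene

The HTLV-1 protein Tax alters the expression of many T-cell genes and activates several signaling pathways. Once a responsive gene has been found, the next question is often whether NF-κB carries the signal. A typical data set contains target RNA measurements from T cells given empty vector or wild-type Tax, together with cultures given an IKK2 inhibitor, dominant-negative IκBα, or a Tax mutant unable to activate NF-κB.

The customary analysis declares the gene NF-κB-dependent if all three interventions reduce induction. Its flaw is that NF-κB also maintains the stability of Tax in T cells. All three can therefore deplete Tax and lower even a target that is reached through another pathway. An NF-κB-independent promoter offers no protection against faster protein decay. Normal Tax mRNA, normal CREB reporter activity and good expression in 293T cells can all accompany the loss.

The sound comparison is between cells containing equal amounts of Tax protein.

1. Divide each culture at harvest, using one portion for target RNA and another for a Tax western blot within its linear range. This is the most important measurement. If Tax is unchanged, interpret the experiment conventionally.
2. Assay Tax mRNA as well. A larger drop in protein than in message points to a post-transcriptional effect, and a cycloheximide chase can test for faster decay.
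3. Where Tax has fallen, transfect uninhibited cells with progressively less wild-type plasmid, making up the DNA with empty vector. Plot target fold change against measured Tax protein.
4. Find the expected fold change at each inhibited or mutant sample's Tax level. Calculate the retained fraction as (observed fold change − 1)/(expected fold change − 1). Avoid simply dividing induction by band intensity, because the response may be nonlinear.
5. Read a fraction near one as compatible with Tax loss alone, and one well below it as support for an additional NF-κB contribution. Draw no conclusion when expected induction is close to baseline.
6. Run a brief inhibitor time course. Nascent target RNA that drops before Tax does strengthens the case for downstream signaling.

Until these controls are complete, report that the reduced induction may reflect weaker signaling, less Tax, or both. Many Tax targets really do require NF-κB.

These steps are reasoned controls that have not been formally validated. The evidence comes from a few cultured lines, differs among laboratories, and may not extend to naturally infected cells, so use step 1 to establish what happens in yours.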